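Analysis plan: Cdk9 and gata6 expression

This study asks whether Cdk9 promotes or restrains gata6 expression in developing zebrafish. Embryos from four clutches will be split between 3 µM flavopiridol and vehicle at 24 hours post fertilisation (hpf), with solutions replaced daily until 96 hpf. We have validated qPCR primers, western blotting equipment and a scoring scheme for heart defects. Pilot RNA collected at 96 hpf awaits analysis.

An endpoint comparison alone could label Cdk9 a repressor of a gene that it supports. Despite daily replacement of flavopiridol, phosphorylation of RNA polymerase II at Ser2 can recover by 96 hpf, as Cdk9 protein increases and the related gene gata4 moves from below control to above it. Our conclusion will therefore rest on early, paired measurements of RNA and kinase activity.

1. We will collect RNA and protein from treated and vehicle siblings at 26, 28, 48, 72 and 96 hpf. The first two collections have the highest priority.
2. Every collection will be blotted for phospho-Ser2, Cdk9 and a loading control. We will include total polymerase II if an antibody works, since otherwise we cannot distinguish less phosphorylation from less polymerase.
3. For each clutch and age, we will calculate R = normalised treated phospho-Ser2 / normalised vehicle phospho-Ser2. A climb towards one will suggest adaptation. Increasing Cdk9 will count only as support, because that response varies between systems.
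4. Direction will come from the earliest RNA collected while R is clearly below one. Lower gata6 then will suggest that Cdk9 promotes expression, and higher gata6 will suggest restraint.
5. Any later reversal will be classed as possible rebound, even if R remains low. Human cancer cells given other CDK inhibitors can restore a transcript within a day without restoring phosphorylation. Lasting heart defects will not count as proof of lasting inhibition.
6. Because flavopiridol also affects other kinases, we will check direction by genetic depletion and quantify the remaining Cdk9 protein. A large mRNA loss can leave most of the protein intact.

The pilot will be reported as a possibly compensatory response to prolonged exposure, during which activity may have recovered. Evidence for recovery is limited, comes from whole larvae and does not establish that it causes the expression increase. Claims about the heart will require measurements in that tissue.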